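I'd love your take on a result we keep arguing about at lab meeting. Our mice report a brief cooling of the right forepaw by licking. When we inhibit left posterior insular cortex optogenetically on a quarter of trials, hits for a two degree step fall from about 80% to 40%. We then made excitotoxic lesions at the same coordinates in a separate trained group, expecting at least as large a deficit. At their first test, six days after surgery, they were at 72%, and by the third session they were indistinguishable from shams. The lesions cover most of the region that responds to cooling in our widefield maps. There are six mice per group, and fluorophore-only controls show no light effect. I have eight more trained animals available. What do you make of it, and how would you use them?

I think the insula normally contributes to detection, but other circuits can support the task once it is gone. The 72% may be the tail of a larger deficit. Alternatively, acute inhibition disrupts connected regions or spreads into S2, which fluorophore controls don't test. Silencing one hemisphere can also bias mice toward "no" for contralateral stimuli, exaggerating the sensory loss. Evidence for this in touch is mixed, so check it for cooling. Spared insula could also be sufficient for a two degree step.

I'd use all eight in a within-animal sequence:

1. Measure psychometric curves with steps from about 0.5 to 4 degrees, adding catch trials and, if feasible, touch trials to expose general licking problems.

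2. Alternate saline with left, right and bilateral muscimol sessions, starting around 100 nl per side at 1 mg/ml. A deficit shows that the effect outlasts a brief perturbation. Bias predicts fewer hits and false alarms with left silencing and more with right. If these shifts cancel bilaterally, the remaining d-prime loss estimates the sensory contribution. No deficit in any condition, with silencing verified, suggests transient disruption, light spread or very rapid compensation.

3. Lesion all eight, then restart four on day 3 and rest four until day 14. If rested mice are normal in their earliest trials, recovery needs no practice. If both groups start impaired and improve with testing, that favours relearning. Four per group will reveal only a large difference.

4. After recovery, remap cooling responses, then silence the lesion rim and forepaw S1 separately to distinguish spared tissue from substitution.

First, though, split your existing first post-lesion sessions into blocks and check false alarms. A climb from 40% to 80% could be hiding inside that average. Check whether false alarms fell on your light trials, too.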